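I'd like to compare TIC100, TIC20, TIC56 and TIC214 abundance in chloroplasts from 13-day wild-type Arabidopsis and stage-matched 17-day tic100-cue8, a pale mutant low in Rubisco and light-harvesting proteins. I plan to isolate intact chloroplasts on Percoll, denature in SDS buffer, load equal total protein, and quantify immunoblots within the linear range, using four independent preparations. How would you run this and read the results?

The TIC proteins begin in the inner envelope, a small fraction of chloroplast protein. Percoll retains intact organelles and discards broken ones, so it may favour the mutant's denser, better-developed plastids. That could soften a defect, although comparable recovery and intactness would make a large bias less likely. SDS should then solubilise both genotypes similarly, provided heating is gentle enough to avoid aggregating TIC20 and TIC214.

The larger distortion enters at loading. Rubisco and light-harvesting proteins make up much of total chloroplast protein, and the mutant is short of both. Each microgram of mutant sample therefore represents more chloroplasts and more envelope. As a rough illustration, if protein per chloroplast is halved, the lane receives twice as many organelles, so a true 50% loss of a TIC subunit appears as no change, and an unchanged protein appears doubled. In a visibly pale mutant, the bias could well rival the effect sought. Linear detection and independent preparations would simply reproduce it.

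Chloroplasts should therefore be counted before lysis and loaded in equal numbers, with protein per chloroplast recorded and a wild-type dilution series on each blot. Because mutant plastids may also be smaller, several envelope proteins outside this complex, such as TOC75, TIC110 and TIC40, should be probed alongside, without relying on any one being constant. Each subunit should be reported per chloroplast and relative to those markers. A fall against the markers indicates specific depletion of the complex, whereas a parallel fall suggests less envelope. Equal-protein loading alone would understate any loss and could conceal it.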